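Can food be present and still be insufficient? Erwinia bacteria surrounded by yeast paste fail to drive away fly larvae unless the paste rests on nutrient agar, probably because making the repellent takes nourishment that yeast does not provide.

Mouse pups weaned early after maternal separation grow poorly on recovery gel but almost normally on moistened chow, possibly because the gel lacks protein and vitamins. In both cases, apparent feeding may conceal a deficiency.

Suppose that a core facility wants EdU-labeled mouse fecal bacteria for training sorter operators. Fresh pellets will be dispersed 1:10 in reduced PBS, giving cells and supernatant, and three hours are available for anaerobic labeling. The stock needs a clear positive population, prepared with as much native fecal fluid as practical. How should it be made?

Making this stock demands growth on rations of uncertain quality, and inadequate rations suppress output even in healthy cells. The supernatant, like the paste or gel, could easily be taken for enough. Trainees would then find nothing to sort and might fault the instrument.

Diluted supernatant alone produces essentially no labeling, probably because it cannot maintain replication. Blend it 1:1 with reduced BHI containing hemin, to get labeling near that of pure broth. Incubate washed cells with 20 µM EdU at 37°C, fix in 40% ethanol, and click on the dye. Verify the positive population against a no-EdU control, and tell trainees that it represents cells able to replicate in this mixture, not necessarily those replicating in the gut.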